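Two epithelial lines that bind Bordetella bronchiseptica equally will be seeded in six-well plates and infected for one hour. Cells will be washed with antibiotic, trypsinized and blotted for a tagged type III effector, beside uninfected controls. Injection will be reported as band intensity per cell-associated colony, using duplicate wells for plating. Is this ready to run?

The calculation gives one process credit for an entire signal, and its blank lacks the material that might supply a rival source. Such a rival passes unnoticed and raises the estimate. In yeast complex I preparations, a contaminating enzyme consumes the same NADH, and enzyme-free blanks never reveal it.

Uninfected wells likewise contain no internalized bacteria, whose effector would survive trypsin. The line taking up more could be wrongly ranked higher for injection. This is only a suspicion for Bordetella, but equal binding does not ensure equal uptake, and colony counts merge both locations. Add the following before running it.

1. Infect chamber slides under the blot's conditions, including an earlier time point.
2. Label external bacteria, fix, permeabilize and label all bacteria in another color.
3. Count internal and external bacteria in about 150 cells per condition across independent experiments.
4. Interpret the bands as injection if uptake is negligible or similar. If they track internal counts, report cell-associated effector alongside uptake.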